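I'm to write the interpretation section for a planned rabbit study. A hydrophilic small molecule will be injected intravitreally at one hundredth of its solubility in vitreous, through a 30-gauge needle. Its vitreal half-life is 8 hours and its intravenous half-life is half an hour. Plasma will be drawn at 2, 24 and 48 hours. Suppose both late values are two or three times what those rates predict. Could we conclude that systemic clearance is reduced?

I can dismiss the familiar worry about a precipitate dissolving slowly in the eye, since we'll be so far below solubility.

But the prediction treats "gone from here" as meaning "already there". If material queues somewhere along its route, the destination goes on receiving it later than expected. A high late level can therefore reflect late delivery as easily as slow removal.

For us, the vitreal half-life times only the exit from the vitreous. Entry into blood can lag enough for a rapidly cleared molecule to peak at 10–24 hours instead of 2, with later concentrations raised by about the factor I'm imagining. The cause is probably an intermediate stage, though its anatomy is unknown. I could end up reporting impaired elimination when clearance is perfectly normal, and three time points would hardly show my mistake.

I can't assume the lag either, because labs differ and some drugs peak well within one vitreal half-life. I'll simulate direct transfer and slow transit, starting the transit rate at 0.087 per hour and varying it threefold each way. I'll ask for bleeds at 0.5, 1, 2, 4, 8, 12, 16, 24, 36 and 48 hours, then fit that rate with the vitreal and intravenous rates held constant. If delay is the explanation, this should reproduce the whole profile, and total area should remain dose divided by the original clearance. I'll propose reduced clearance only if the area exceeds that.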